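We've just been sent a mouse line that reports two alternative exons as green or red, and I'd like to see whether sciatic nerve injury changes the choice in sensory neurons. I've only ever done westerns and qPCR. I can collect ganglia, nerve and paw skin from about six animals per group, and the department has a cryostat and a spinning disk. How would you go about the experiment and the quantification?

I'd make sections of the dorsal root ganglia the main experiment, measuring the color ratio neuron by neuron and confirming it by qPCR. Cell bodies are easiest to quantify, whereas nerve and skin signals also reflect transport and degeneration. If you image those later, compare nerve with nerve and skin with skin. Even soluble reporters can give different ratios in terminals and cell bodies in fly motor neurons, so check your sham animals before assuming they match in mice.

First ask whether the line needs Cre, and practice on a spare animal to check that both colors survive fixation.

- Compare unilateral injury with sham surgery, six animals each, keeping the opposite side as an internal control. Seven days is a good single time point because it allows the old fluorescent protein some time to turn over.
- Perfuse with 4% paraformaldehyde and collect L3 to L5 ganglia, tracing the sciatic nerve back to identify them. Postfix for two hours, leave in 30% sucrose overnight, and freeze in OCT. Bank the nerve and skin.
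- Cut 12 to 14 µm sections, with injured and control ganglia on the same slide. Stain for ATF3 in far-red to identify injured neurons, since each ganglion also contains spared ones.
- Image sequentially at 20x, with identical settings and no saturated pixels. Include reporter-negative tissue, ideally also injured, because lipofuscin and macrophages autofluoresce.
- Working blind in Fiji, outline about 200 neurons with visible nuclei per side, using every fifth section. Subtract background and calculate red divided by red plus green. Record cell area too, since subtypes may differ.

Average within each animal and compare the injured-minus-opposite-side difference between groups, so your n is six. Within injured ganglia, also compare ATF3-positive and ATF3-negative neurons. Treat the ratio as a relative index, because the two proteins differ in brightness and stability.

For qPCR, use fresh ganglia from three or four extra animals per group, with primers specific to each endogenous exon. If the RNA shifts but the colors don't, try 14 days. If native fluorescence is weak, amplify it with antibodies that distinguish the two proteins.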